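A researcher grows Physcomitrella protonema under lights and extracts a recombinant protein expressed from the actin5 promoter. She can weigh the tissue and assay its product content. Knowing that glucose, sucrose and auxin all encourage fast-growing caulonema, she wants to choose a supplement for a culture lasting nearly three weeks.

**Should she add 1% sugar?**
No. Either sugar can erase most of her product by harvest, and glucose offers little or no additional biomass.

**Does the shared effect on caulonema make the supplements interchangeable?**
It does not. Auxin tends to increase product while sugar lowers it, so filament type cannot predict yield.

**What should she do?**
She should grow sugar-free triplicates with and without 10 µM 1-naphthaleneacetic acid, comparing product per gram times fresh weight through to harvest. The evidence is narrow, but parallel sugar flasks followed equally long would check her own line.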